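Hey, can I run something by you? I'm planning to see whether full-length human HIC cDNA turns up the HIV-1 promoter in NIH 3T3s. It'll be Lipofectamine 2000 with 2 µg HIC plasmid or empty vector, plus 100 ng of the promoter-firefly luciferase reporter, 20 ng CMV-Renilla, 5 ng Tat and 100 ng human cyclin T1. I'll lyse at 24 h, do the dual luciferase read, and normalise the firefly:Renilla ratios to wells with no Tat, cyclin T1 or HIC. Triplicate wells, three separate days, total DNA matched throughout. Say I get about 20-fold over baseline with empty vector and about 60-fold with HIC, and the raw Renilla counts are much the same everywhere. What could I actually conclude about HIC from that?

The comparison that counts is 60 against 20, since both sets of wells have Tat and cyclin T1, so HIC is adding about threefold. With DNA matched and raw Renilla steady, that isn't better transfection, a general lift in expression or a shrinking denominator.

Could HIC be stabilising firefly mRNA or protein instead? It would have to do that strongly enough to triple the signal while leaving Renilla alone, and nothing about HIC suggests a preference for firefly luciferase. It does have known links to Tat and cyclin T1, which are exactly what drives this promoter, so I wouldn't let that possibility hold up the interpretation.

If it repeats across your three days, you can conclude that full-length HIC cDNA increases expression from the HIV-1 promoter about threefold in NIH 3T3 cells supplied with Tat and human cyclin T1. Word it as an effect of the cDNA under those conditions, since that is what you tested, and you have a sound result.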